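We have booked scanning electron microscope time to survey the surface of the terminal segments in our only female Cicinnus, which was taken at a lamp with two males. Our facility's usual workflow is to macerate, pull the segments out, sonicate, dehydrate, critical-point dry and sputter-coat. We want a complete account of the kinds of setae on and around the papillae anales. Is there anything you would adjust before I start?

Yes, add a light microscopy session immediately after maceration. Mimallonid females sometimes have pouches of unattached setae that seem to come from the male. Pulling the segments out can largely empty them, and sonication could remove the remainder. Your micrographs would then show vacant pouches regardless of what she carried.

The essential record is a dorsal and a ventral focus stack of the submerged, retracted tip, made before cleaning of any kind. Once you have those, extend her a little at a time while watching. Pipette escaping setae into tubes labeled with her left or right side, then duplicate the two stacks. The basis for this precaution is narrow, and comparing the sets is how you will learn whether she lost anything.

Mount some recovered setae on their own stub. Prepare other stubs with the males' deciduous setae and her attached ones, changing tools between sexes. Compare their dimensions and form, and examine any accessible pouch wall for sockets, which would suggest local growth. Keep the remaining contents in glycerol, and dry and coat her only when both states are documented.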